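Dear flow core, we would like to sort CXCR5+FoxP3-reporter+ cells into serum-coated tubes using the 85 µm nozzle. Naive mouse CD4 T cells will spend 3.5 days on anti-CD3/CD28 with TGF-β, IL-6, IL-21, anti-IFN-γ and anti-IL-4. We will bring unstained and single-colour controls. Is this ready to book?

Your gate requires two properties at once, while part of your medium is there to promote just one. When the properties belong to competing fates, such a push can empty the gate.

IL-6 and IL-21, presumably included for CXCR5, will leave almost no FoxP3+ cells by day 3.5. Tregs isolated from immunised mice withstand them, but cells starting out naive do not. You would pay for a sort that collects very little, and lingering reporter could flatter even that.

Please change the medium before booking. TGF-β already induces CXCR5 as well as FoxP3 in these cells. Give it at seeding, starting from 5 ng/mL, with your two blocking antibodies at 10 µg/mL each. Omit IL-6 and IL-21, and neither add nor neutralise IL-2. One uninterrupted 3.5-day culture should yield around 40% or more double-positives, which you should verify by intracellular FoxP3 staining.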